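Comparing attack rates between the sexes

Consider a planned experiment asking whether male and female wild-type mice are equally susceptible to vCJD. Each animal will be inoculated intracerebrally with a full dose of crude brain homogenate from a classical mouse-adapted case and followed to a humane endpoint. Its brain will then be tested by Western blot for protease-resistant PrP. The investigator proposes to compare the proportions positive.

The proposal is sound, and the reason lies in the inoculum.

Blots undercount transmission when mice or macaques receive vCJD blood products intravenously. In that setting, more than half of the neurologically ill animals test negative in brain and spleen. Some have deposits restricted to the spinal cord, and others have no demonstrable abnormal PrP. Counting them takes cord immunohistochemistry, clinical observation and blinded histology against age-matched controls. Soluble brain fractions sometimes cause blot-negative illness as well.

These mice, however, will receive crude homogenate from a classical case. Such material produces blot-positive disease, so the brain blot detects the very outcome being counted. A survey of the spinal cord and further bioassays would spend time and animals with no expected change in the comparison.

The investigator should run the customary positive and uninfected samples alongside the test brains, record incubation periods, and account separately for unrelated deaths. The attack rate for each sex is then the number of blot-positive mice divided by the number evaluable, and the comparison should proceed as proposed.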